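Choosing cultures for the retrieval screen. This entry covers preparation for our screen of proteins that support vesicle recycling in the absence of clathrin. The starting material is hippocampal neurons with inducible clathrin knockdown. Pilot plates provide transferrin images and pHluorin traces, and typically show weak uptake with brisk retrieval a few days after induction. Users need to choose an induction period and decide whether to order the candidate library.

1. Continue induction past transferrin failure. A quarter of normal clathrin can still support retrieval, whereas an eighth generally cannot, even near 37°C.
2. Stain daily until at least 90% is gone, since timing varies. Calculate transfected over untransfected intensity, both corrected for background.
3. Graph uptake and retrieval speed against this fraction. Reports from other groups conflict, so check our cutoff directly.
4. Order the library only if retrieval persists at the deepest loss, and record that level. Otherwise, hits may simply be partners of leftover clathrin.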